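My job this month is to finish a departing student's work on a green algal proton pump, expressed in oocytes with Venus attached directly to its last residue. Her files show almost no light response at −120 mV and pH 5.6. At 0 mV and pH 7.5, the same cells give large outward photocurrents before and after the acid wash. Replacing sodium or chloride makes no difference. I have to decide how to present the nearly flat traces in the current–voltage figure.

Flat traces from a direct fusion deserve a moment's thought. Had these cells been unresponsive in every condition, I could not have distinguished an inactive protein from tag interference or failure to reach the membrane. But they pump well on either side of the acid wash, so the Venus fusion is functional and there is nothing to rebuild.

The usual interpretation holds. A negative interior and an acidic bath both oppose proton export, and together they can bring the current close to zero. Recovery afterward argues against damage or rundown, while the indifference to sodium and chloride fits proton transport.

I will keep those points as real measurements. At each voltage, I will subtract the dark current from the steady current in light, then normalize to that cell's response at 0 mV and pH 7.5. The figure will show a curve for each pH, with the spread between cells. I will also check that no curve turns convincingly inward, since that would suggest channel behavior and send me back to verify the clone.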